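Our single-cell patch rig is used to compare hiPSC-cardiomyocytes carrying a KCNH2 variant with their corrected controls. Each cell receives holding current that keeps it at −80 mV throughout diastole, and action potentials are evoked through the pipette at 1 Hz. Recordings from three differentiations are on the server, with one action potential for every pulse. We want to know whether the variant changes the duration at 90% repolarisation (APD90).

Use the standard paced comparison for these files.

1. Note how diastolic voltage was set. In freely beating cells, altered hERG gating can shift the voltage reached late in diastole. Pacing can then hide an APD difference, probably by starting each beat before that shift develops. Our cells are held at −80 mV, so the stimulus cuts no drift short and there are no spontaneous beats to analyse.
2. Select beats after APD has settled, usually about a minute into the train, because duration takes time to adapt to a new rate.
3. Average APD90 over at least ten consecutive stable beats per cell, which reduces beat-to-beat noise.
4. Include every cell that passes the usual recording checks. Rapid stimulation can exclude cells with long action potentials, but all of these followed 1 Hz.
5. Estimate the genotype difference and its confidence interval with differentiation as a blocking factor, because batches vary.
6. State the rate and holding voltage beside the result, since the conclusion applies to those conditions.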